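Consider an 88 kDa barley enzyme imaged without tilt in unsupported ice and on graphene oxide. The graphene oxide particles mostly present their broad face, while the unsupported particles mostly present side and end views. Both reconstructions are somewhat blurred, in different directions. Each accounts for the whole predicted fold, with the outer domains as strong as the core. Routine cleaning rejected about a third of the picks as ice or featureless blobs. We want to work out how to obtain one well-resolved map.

Begin with what averaging does. Suppose a fraction f of aligned particles has a region in its ordered position, while every particle has an ordered core. To a first approximation,

regional density / density expected at full occupancy ≈ f.

When most molecules in unsupported ice are partly damaged, f is small and the region vanishes from the map, although it may remain visible on graphene oxide. An intact minority can then be hidden. That is when it pays to remove the dominant partial classes and repeat 2D classification with more classes.

Here the outer domains are as strong as the core in both preparations. Thus f is near one, and the main classes already represent whole molecules. Removing them would discard the best data, and nothing suggests a need to search the rejected blobs. Ordinary processing is appropriate.

What remains is sampling. Each image supplies a central slice of the molecule's Fourier transform, perpendicular to its viewing direction. Similar views leave some directions poorly measured, which produces directional blur. Pooling images of the same structure gives the union of their slices, so face, side and end views should repair one another's gaps. The procedure follows:

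1. Keep the classes with clear secondary structure from each dataset, including the largest, and leave the junk out.
2. Confirm that the maps agree in conformation, and match pixel and box sizes.
3. Align both sets to a common reference and compare their orientation distributions.
4. Merge them with separate optics groups, remove duplicates and refine using independent half-sets.
5. Examine angular coverage and directional resolution, and compare the helix count with the secondary-structure prediction.

If useful views are present but underpopulated, collect more untilted images from the preparation that provides them. If neither preparation covers some directions, record a small set at 30–35°. Since tilt reduces signal, extend that collection only if it contributes sharp new views and a better map.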